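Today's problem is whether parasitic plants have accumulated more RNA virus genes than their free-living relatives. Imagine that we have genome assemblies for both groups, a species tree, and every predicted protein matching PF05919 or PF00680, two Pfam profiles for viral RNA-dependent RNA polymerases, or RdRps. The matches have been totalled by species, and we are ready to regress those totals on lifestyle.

Rescore every match against separate RdRp and reverse transcriptase profiles before you fit anything. Both Pfam alignments have included relatives of reverse transcriptases, or RTs, so your regression could be measuring RT abundance. Stricter cutoffs cannot be trusted to remove proteins that a model was trained to recognize. A permissive count may be around ten times too high, though that estimate has little evidence behind it. Measure the RT share yourself, especially among strong hits.

First, build a tree from each source alignment and identify its groups through members with established functions or domains. Second, if both kinds appear, make a profile from each. If your release is clean, skip the split but still compare candidates against RTs.

Third, and most important, subtract each protein's RT bit score from its RdRp bit score. Keep the positives and set near ties aside. Decide what counts as near by running withheld, known RTs and RdRps through the procedure.

Fourth, drop survivors with a strong RT match in BLAST or an RT-like core in PalmScan. Matching an uncharacterized host protein is no reason for rejection, since that protein may itself be viral. Prescreen such entries in your negative controls too.

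Fifth, demand at least two of the following: a PalmScan RdRp core, a Foldseek bit score above 100 against an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are rules of thumb, and they are not independent. Put RTs in that tree, or everything will have a viral neighbour.

Finally, confirm integration from host flanking DNA and report how many proteins survive each stage. The remaining counts are the ones to compare between lifestyles.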